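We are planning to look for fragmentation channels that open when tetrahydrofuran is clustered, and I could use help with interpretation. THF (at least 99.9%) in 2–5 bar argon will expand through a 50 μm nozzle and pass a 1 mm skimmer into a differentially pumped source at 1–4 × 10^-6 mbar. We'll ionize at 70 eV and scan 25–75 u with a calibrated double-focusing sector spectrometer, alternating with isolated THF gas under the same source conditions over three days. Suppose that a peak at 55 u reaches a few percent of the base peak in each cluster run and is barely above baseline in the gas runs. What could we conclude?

Since 55 u is a common hydrocarbon background ion, the first thing to consider is pump oil or residue in the source. That material would be ionized during the isolated-gas runs too, and you are alternating the two under the same source conditions. A peak that returns with every cluster run and falls almost to baseline in between, over three days, does not fit a steady or drifting background. Argon cannot supply it either, since its monomer and dimer lie at 40 and 80 u, and a few percent of the base peak is far more than you would expect from impurities in 99.9% THF.

There is also a reasonable chemical route. Proton transfer within an ionized cluster gives protonated THF at 73 u, and loss of water from that gives C4H7+. Nominal mass also allows C3H3O+, so an accurate mass, 55.055 versus 55.018, would settle the formula.

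You could conclude that clustering opens, or strongly enhances, a fragmentation channel giving a 55 u ion that is barely accessible to isolated THF.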